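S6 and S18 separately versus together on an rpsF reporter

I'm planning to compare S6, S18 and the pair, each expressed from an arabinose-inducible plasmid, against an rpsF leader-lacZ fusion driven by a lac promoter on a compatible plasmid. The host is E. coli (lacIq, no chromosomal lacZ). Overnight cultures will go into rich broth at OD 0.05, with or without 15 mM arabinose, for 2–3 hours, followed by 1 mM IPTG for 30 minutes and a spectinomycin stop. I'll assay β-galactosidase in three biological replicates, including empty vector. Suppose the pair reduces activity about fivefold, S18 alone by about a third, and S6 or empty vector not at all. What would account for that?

I notice that the pair does much more than its separate effects predict, which fits S6 and S18 forming a heterodimer. If that reading turned out wrong despite clean controls, where would I look?

One place is β-galactosidase made through promoter leak before arabinose was added. It is stable, and empty vector wouldn't reveal that it sets a floor. But lacIq limits leak, two to three hours of growth dilutes old enzyme roughly tenfold or more, and IPTG then increases synthesis greatly. Any remainder would hide some repression, and it couldn't create the advantage of the pair.

I also consider whether the pair alone impairs translation generally. Explaining an 80% loss that way would require severe inhibition, evident as poor growth in the OD readings. That seems unlikely with otherwise healthy cultures.

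My explanation is that the S6:S18 complex binds the rpsF leader, at a site resembling its 16S rRNA target, and inhibits expression, most likely at translation initiation. This provides feedback when the proteins exceed available rRNA. S6 alone binds too poorly to repress. Excess S18 probably gives its small effect by pairing with endogenous S6, or through weak binding of its own, and these data don't distinguish those possibilities.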